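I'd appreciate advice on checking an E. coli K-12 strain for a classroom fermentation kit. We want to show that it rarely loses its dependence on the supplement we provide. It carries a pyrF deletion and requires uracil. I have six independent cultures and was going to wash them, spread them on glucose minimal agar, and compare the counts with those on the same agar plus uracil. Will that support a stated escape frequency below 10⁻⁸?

Go ahead with the plates you have chosen. The time to add a second, osmotically protective medium is when a strain is starved of a cell-wall building block, such as D-alanine or diaminopimelate. Partial escape can then leave cells with flimsy walls, which probably explains why ordinary agar recovers fewer of them. Your strain lacks a step in pyrimidine synthesis. Without uracil it stalls for want of nucleotides, so there is no comparable reason to add sucrose and magnesium.

Wash thoroughly to remove residual uracil, then distribute roughly a billion cells from each culture over several selective plates. Use dilutions on the uracil plates to establish how many living cells you actually applied. Keep checking at 37°C until the counts are stable, and streak any colonies onto fresh uracil-free agar.

Your frequency is the number that regrow divided by the living cells applied, quoted with a confidence interval. Should a billion cells yield nothing, the 95% upper limit would be 3 × 10⁻⁹, which meets your specification. State the medium and incubation time alongside it.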